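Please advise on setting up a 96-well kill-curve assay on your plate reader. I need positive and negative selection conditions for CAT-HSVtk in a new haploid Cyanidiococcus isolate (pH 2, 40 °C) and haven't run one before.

Use chloramphenicol for positive selection and 5-fluoro-2′-deoxyuridine (5-FdU, or floxuridine) for negative selection, since the customary ganciclovir only slightly inhibits CAT-HSVtk Cyanidiococcus. Run one plate per drug, growing them in a lit 40 °C incubator and using the reader only for measurements. Chloramphenicol must kill the untransformed isolate, whereas 5-FdU must spare it and kill cells expressing HSVtk. Include a CAT-HSVtk strain if you can. Without one, you can only find the highest tolerated 5-FdU dose, and must confirm killing with your first transformants.

As starting ranges, try chloramphenicol at 0, 25, 50, 100, 150, 200, 300 and 400 µg/mL, and 5-FdU at 0, 1.25, 2.5, 5, 10, 20, 40 and 80 µg/mL. The working 5-FdU dose is about 10 µg/mL, but a new isolate may differ. Make chloramphenicol at 50 mg/mL in ethanol and keep the solvent equal across wells, with a solvent-free control too. Dissolve 5-FdU at 10 mg/mL in water, check that it is clear, then filter and dilute it into your pH 2 medium.

Use clear, flat-bottomed plates with 200 µL per well, in triplicate, starting from growing cells diluted to an OD750 of about 0.1 in a cuvette. Include medium blanks and fill the outer wells with water. Keep the lidded plates in a clear, humid box at about 50 µmol photons/m²/s, with the CO2 conditions you will use for selection, since evaporation is the main hazard.

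Read absorbance at 750 nm, which avoids the pigments, on day zero and every one or two days for two weeks. Resuspend first because the cells settle, and swap in a dry sterile lid because condensation distorts readings. Plot blank-subtracted OD against time, and repeat the run if untreated wells have not grown at least fivefold.

Choose the lowest chloramphenicol dose that prevents wild-type growth throughout, or one step higher if the marked strain tolerates it. For 5-FdU, choose one that kills most marked cells by day 7 while wild type grows nearly normally. Regrowth at around three weeks may be cells that have lost the marker, so check by PCR. If every dose merely slows growth, try another HSVtk substrate. Wash cells from inhibited wells into drug-free medium to distinguish death from arrest, and confirm both doses at your real selection volume and density, as dense cultures often need more.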